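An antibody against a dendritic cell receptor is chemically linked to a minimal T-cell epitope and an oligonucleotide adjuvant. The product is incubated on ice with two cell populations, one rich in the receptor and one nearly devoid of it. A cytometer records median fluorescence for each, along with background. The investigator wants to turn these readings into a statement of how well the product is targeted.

The detector counts conjugates regardless of which part holds them on. Approximately, then,

signal = background + receptor route + peptide route + oligonucleotide route.

Receptor expression predicts only the first route. The others can stain receptor-negative cells and survive receptor blockade. An equally loaded isotype retains them, whereas cargo-free antibody lacks them, so run both.

To isolate a term, compete it away. Titrate over 0.3–120 nM and stay below saturation. Fifteen minutes before staining, add 100 µg/ml unlabelled antibody, 15 µM free unbiotinylated peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Dividing the signal lost by the signal available gives, for each population,

fraction blocked = (unblocked − blocked)/(unblocked − background).

One molecule can hold on in several ways, so fractions need not sum to one, and competitors should also be combined.

It follows that, if the epitope binds, free peptide nearly erases isotype-peptide staining while only reducing targeted staining. Check this directly, as the evidence covers just one epitope. If it holds, substitute a longer peptide or, preferably, fused full-length antigen, and repeat the blockade, remembering that attached oligonucleotide keeps its own term. Function appears nowhere in these equations, so measure uptake and priming in vivo against the loaded isotype.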